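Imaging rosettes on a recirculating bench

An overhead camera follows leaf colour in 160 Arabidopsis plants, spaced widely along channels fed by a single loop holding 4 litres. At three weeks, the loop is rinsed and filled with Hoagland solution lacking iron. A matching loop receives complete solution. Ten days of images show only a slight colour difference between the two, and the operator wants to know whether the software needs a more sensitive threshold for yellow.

A new threshold cannot recover yellowing that never developed. Although the rosettes stand far apart, their roots share the loop, leaving just 25 ml for each plant.

Iron-starved roots induce IRT1, which also admits manganese and zinc, and NRAMP1, which admits manganese. Accumulation of these metals appears to cause part of the chlorosis. Each plant's supply equals concentration × total circulating volume ÷ plant number, so a heavily shared loop tends to keep leaves green.

Enlarge the reservoir or remove plants. For strong symptoms, allow 400 ml each, which means ten plants on this loop or 64 litres for all 160. Forty plants on the existing loop, at 100 ml each, should still yellow clearly. Keep manganese and zinc at normal Hoagland strength, give control loops identical stocking and renewal, and replicate with independent loops.

The evidence for this effect is narrow, so try several stocking levels on the bench first. Choose among them by chlorophyll extracted from young leaves, and then calibrate the camera against those values.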